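A control with activity of its own can conceal a real effect. Geneticists meet this when testing variants of EZH2, an enzyme that marks chromosomal proteins. Cells lacking it keep more marks than cells given a dead version, possibly because a related enzyme fills the vacancy. Calling those cells zero makes weak variants look inactive.

Plant biologists meet it in the cells surrounding leaf pores. Calcium in the standard bathing solution sets off nuclear signals resembling a hormone response, obscuring the real one. In both cases, the baseline already contains what is being measured.

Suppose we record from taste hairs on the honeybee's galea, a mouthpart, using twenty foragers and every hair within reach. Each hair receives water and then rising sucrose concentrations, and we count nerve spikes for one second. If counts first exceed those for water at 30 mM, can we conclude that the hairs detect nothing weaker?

That conclusion treats the solvent as silent, and any response it provokes will be deducted from the treatment. Water could be doing here what the bathing solution does to the leaf.

In the buff-tailed bumblebee, galeal hairs 4–6, counted from the tip, fire more to water than hairs 1–3, with spikes inseparable from the sugar neuron's. Dissolved sugars suppress this firing, so subtracting the blank or adding a statistical term for position removes too much. If honeybees are similar, 30 mM could be too high.

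Water cannot be omitted as calcium can, so choose the hairs instead. Map water responses at every position, and follow the background through a series of a nonstimulating sugar, such as lactose. Before examining sucrose responses, fix the quietest positions and use them in every bee. In the bumblebee, those are hairs 1–3.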